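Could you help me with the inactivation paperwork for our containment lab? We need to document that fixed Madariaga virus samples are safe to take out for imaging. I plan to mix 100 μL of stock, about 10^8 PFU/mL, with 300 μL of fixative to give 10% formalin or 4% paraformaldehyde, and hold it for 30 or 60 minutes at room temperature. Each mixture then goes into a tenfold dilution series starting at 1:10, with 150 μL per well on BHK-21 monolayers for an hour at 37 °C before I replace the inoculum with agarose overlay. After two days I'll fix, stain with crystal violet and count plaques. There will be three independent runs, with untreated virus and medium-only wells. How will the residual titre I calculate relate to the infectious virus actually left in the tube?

I first ask what a plaque assay was built for: virus in harmless medium, where the cells stay healthy and each infectious particle can make a plaque. These samples contain about 4% formaldehyde with either fixative, and nothing removes it before it reaches the cells.

Is dilution enough? I get roughly 130 mM formaldehyde at 1:10, 13 mM at 1:100 and 1.3 mM at 1:1,000. An hour at 37 °C should fix or kill the cells at the first two dilutions and may impair them at the third. Replacing the inoculum won't reverse that. Worse, fixed cells can stay attached and take up crystal violet, so a dead monolayer could look like a clean negative. Neither untreated virus nor medium-only wells would reveal this.

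How much could that hide? The mixture starts at 2.5 × 10^7 PFU/mL. One plaque from 150 μL at 1:10 represents about 67 PFU/mL, but if the first working dilution is 1:1,000 or 1:10,000, it represents about 6,700 or 67,000 PFU/mL. Low numbers of survivors would be diluted away before reaching cells able to report them.

I expect you to see no plaques, and the fixation may well have worked, but your calculated titre could understate what remains, with a true detection limit roughly 100 to 1,000 times higher than the nominal one. I wouldn't use it to support release. At the end of the contact time, I would remove the fixative by a validated buffer exchange, measuring virus recovery. I would include fixative-only samples to check cell viability, and spike processed fixative blanks with a little virus to show that it still plaques. I would then test as much of the treated sample as possible by blind passage, report the demonstrated detection limit, and have your biosafety officer approve the procedure for the actual imaging specimens before anything leaves containment.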